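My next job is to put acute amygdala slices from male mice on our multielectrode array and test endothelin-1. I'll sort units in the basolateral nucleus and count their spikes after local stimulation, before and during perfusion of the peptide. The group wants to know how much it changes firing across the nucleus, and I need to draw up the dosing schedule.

Most people would begin with 10 or 100 nM to get enough peptide into the slice. But in patched pyramidal cells from this preparation, 1 nM already removes every evoked spike, while 200 pM only reduces firing. Nanomolar exposure also seems to constrict large vessels and make recordings unstable, though that is less secure. On an array, a unit could disappear because it was inhibited, was injured or moved away from its electrode. Vehicle wouldn't sort those out, since it causes no constriction.

The doses come from whole-cell work, so I'll treat 200 pM as my starting point and verify it on the array.

First, I'll record a steady baseline, saving each unit's waveform and photographing tissue landmarks and a nearby vessel against the electrode grid.

Second, I'll apply 200 pM and repeat the same stimuli, with vehicle slices on the same schedule to measure rundown. Fewer spikes with unchanged waveforms would be interpretable. I'll keep taking pictures, because this dose isn't guaranteed to spare vessels.

Third, I'll take a few fresh slices from 200 pM to 1 nM, looking for vessel narrowing, shifting landmarks and waveforms that shrink before they vanish.

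Fourth, I'll try to recover silent units with stronger stimulation and then washout. The peptide clings to its receptors, so a failed wash won't by itself mean damage.

Fifth, since the array can't report membrane health, I'll repeat that two-dose sequence on the patch rig, following spikes, resting potential, input resistance and series resistance.

Total silence could turn out to be the real top of the neuronal response. If the slice holds its position, the cells remain healthy and firing can be brought back, I'll widen the range. The first schedule goes out with 200 pM as the main condition.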